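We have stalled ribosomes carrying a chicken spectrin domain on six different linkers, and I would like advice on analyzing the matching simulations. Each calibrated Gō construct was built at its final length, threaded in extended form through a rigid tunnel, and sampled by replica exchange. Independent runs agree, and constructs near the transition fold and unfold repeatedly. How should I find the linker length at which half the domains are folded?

The usual first move is to plot folded fraction against linker length, and that is right here. Extra care is needed when a simulation adds residues inside the tunnel faster than the chain can diffuse out, which can raise native contacts, probably through crowding. Your constructs began extended at their final lengths and never gained a residue. There is no addition rate to outrun transport, so you can proceed with an equilibrium analysis.

Discard the equilibration period and take frames at your experimental temperature, or reweight to it. Calculate the domain's fraction of native contacts in each frame, leaving out the linker. Place a cutoff at the minimum between the unfolded and folded peaks, and apply it to all six constructs. The share of frames above that cutoff is the folded fraction.

Estimate errors from your independent runs, since neighboring frames are correlated. Then interpolate between the two lengths that bracket one half, adding a construct if the gap is too wide. Report this as the equilibrium midpoint for stalled chains, which is what your experiment addresses.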